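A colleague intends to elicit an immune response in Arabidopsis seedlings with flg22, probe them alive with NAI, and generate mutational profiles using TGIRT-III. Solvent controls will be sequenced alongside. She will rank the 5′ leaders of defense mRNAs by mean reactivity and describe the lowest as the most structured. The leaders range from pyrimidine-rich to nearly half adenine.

This ranking could partly sort leaders by composition. Adenine usually responds strongly in SHAPE, yet in this setup its mutation rate rises least, with or without immune stimulation. The evidence is limited, so she should plot treated and control rates for each base before normalizing. If adenine trails, she should inspect ribosomal RNA positions known to be unpaired and accessible. Weak adenines there point to the assay, while responsive ones point to real pairing or protection in the leaders. She should then rank again without adenines, and call leaders structured only if they stay near the bottom.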